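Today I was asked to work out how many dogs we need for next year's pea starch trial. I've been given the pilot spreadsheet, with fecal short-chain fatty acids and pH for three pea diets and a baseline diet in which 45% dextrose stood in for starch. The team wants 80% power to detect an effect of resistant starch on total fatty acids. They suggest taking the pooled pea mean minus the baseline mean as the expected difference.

My sample size will only be as good as that difference, and it may be measuring illness. A diet that is nearly half sugar can give dogs diarrhea, probably osmotically, pushing fatty acids down and pH up. Required numbers scale roughly with the inverse square of the effect, so overstating it threefold would leave us with about a ninth of the dogs we need.

I'll therefore request stool scores, fecal dry matter, intake and weights before calculating anything. Reports from different labs disagree, and I need to see whether our baseline dogs stayed near 3.5–4 on the five-point scale, where 1 is liquid.

If they did, the concern recedes. If they had diarrhea, or nobody kept records, I'll take the variance from tolerated pea diets and power for the smallest worthwhile difference. Dividing by the dry matter fraction won't salvage the baseline.

I should warn the team that low resistant starch levels can give nearly identical totals despite a fourfold spread. I'll propose a wider range and a digestible-starch control, piloted for tolerance.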